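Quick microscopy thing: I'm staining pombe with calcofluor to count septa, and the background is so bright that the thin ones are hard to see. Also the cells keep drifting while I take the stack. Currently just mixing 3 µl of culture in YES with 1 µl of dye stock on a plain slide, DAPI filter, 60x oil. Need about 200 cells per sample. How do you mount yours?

I'd wash the cells out of YES, use much less dye, and mount them on an agarose pad. YES fluoresces in the DAPI channel, and one part stock in four probably leaves a lot of free dye.

Spin 1 ml of log-phase culture at about 1,000 g for a minute, wash in PBS, and resuspend in 100 µl with calcofluor at about 10 to 20 µg/ml. After five minutes in the dark, wash once and resuspend in 10 to 20 µl, which should give enough cells to reach 200 in a few fields.

For the pad, flatten a drop of molten 2% agarose in PBS between two slides, using tape as spacers. Add 1 to 2 µl of cells, let the liquid soak in briefly, and lower a coverslip. Without a pad, 1.5 µl under a 22 mm coverslip usually holds cells still, whereas your 4 µl lets them float.

Five to seven planes at 0.5 µm spacing are plenty. Focus in brightfield to limit bleaching, and expose for the thin septa even if the thick ones saturate. If they remain faint against a dark background, raise the dye to 50 µg/ml.

With many samples, fix them at collection in cold 70% ethanol and rehydrate in PBS before staining, so the septation index doesn't change while they wait.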